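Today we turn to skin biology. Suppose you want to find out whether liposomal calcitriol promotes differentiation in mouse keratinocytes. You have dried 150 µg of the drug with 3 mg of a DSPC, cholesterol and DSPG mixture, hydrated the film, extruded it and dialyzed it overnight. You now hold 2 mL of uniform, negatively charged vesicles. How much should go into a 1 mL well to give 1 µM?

Many of you will reason that a greasy molecule stays in the membrane, call the stock 180 µM, and add about 6 µL. Your cells would get around a fiftieth of the intended dose. Liposomes of DSPC and cholesterol hold on to only about 2% of the calcitriol, whether you make them negative or positive. The tightly packed saturated chains probably exclude it, although that explanation is untested.

So your first and most important move is to change the phospholipid. Unless you need a rigid membrane, use unsaturated DOPC, and expect to keep about 60%. The size and zeta potential will look much the same, so neither tells you whether the drug is there.

Second, estimate the stock. Its micromolar concentration is 2.4 times the input in micrograms, times the fraction retained, divided by the final volume in milliliters. We get about 3.6 µM for DSPC and 108 µM for DOPC.

Third, ask whether the cells can tolerate the addition. The DSPC stock would take up about 280 µL of your well and bring roughly 400 µg of lipid. The DOPC stock would take up about 9 µL.

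Fourth, keep a sample before extrusion and another after dialysis, and measure drug and lipid by reversed-phase chromatography. Divide the final calcitriol concentration by the initial one, multiply by 100, and correct for any volume change. That is your loading efficiency. If the lipid came through and the drug did not, loading was poor. If both fell equally, you lost vesicles.

Finally, dose each batch from its own assay, give control wells the same amount of lipid as empty liposomes, and include free calcitriol.

Treat my percentages as planning figures with little independent confirmation. Another cholesterol content, drug-to-lipid ratio or purification could shift them. And assay again after storage, because stable size does not prove that the drug stayed in.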